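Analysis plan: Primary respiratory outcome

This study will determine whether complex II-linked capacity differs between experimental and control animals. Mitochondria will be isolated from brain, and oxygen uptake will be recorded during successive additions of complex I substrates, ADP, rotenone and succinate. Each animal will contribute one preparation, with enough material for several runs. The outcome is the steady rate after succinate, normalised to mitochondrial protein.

The customary analysis accepts any starting substrates once rotenone is present, yet α-ketoglutarate can depress the subsequent succinate rate enough to hide group differences. The probable inhibitor is oxaloacetate, which glutamate removes.

Our primary comparison will therefore use only runs begun with 10 mM glutamate and 2 mM malate, without α-ketoglutarate. Because evidence for this effect is limited, each preparation will also undergo a separate α-ketoglutarate/malate run, with suppression calculated as 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate). Any claim of similar capacity will require agreement between groups with glutamate present.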